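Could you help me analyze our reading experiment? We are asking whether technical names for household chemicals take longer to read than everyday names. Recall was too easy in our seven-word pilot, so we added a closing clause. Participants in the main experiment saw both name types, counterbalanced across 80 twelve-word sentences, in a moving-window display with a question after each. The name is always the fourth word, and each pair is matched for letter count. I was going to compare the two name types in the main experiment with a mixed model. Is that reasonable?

Yes, go ahead. Adding a clause causes trouble when a comparison sets shorter sentences against longer ones, because the longer versions can be read considerably faster even at words that never changed. Your two name types both appear in twelve-word sentences. Any general change of pace from the clause is common to both, so it does not confound your contrast.

1. Take the main experiment's data and apply your planned participant and latency exclusions, using the same rules for both name types.

2. Use word four as the primary region. Specify word five as a spillover region before looking at the results, since difficulty in this task often appears one keypress late.

3. Code everyday names as −0.5 and technical names as +0.5. Standardize trial number so that the name coefficient describes the middle of the session.

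4. In each region, fit log(RT) ~ name_type * trial + (1 + name_type | participant) + (1 + name_type | item). Name type varies within both participants and items, so start with both slopes and simplify if the data cannot support them. Inspect the residuals.

5. Turn the name coefficient b into a percentage using 100 × (exp(b) − 1), and do likewise for its confidence limits. A positive value means that technical names took longer. The interaction tells you whether that cost changed with practice.

6. Analyze correct recall using a logistic mixed model with the same predictors. If people get quicker over the session while their answers improve, that points toward learning. If they get quicker while their answers worsen, consider fading engagement.

In the write-up, state the sentence length, the counterbalancing and the mix of questions, and report the contrast as the effect of name type in these materials. You need no extra control group and no adjustment for the added clause.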